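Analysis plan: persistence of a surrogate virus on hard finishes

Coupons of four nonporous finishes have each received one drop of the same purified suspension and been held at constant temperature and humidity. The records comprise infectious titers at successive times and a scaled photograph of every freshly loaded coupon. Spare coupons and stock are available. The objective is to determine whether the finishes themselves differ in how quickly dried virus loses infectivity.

A ranking taken straight from these titers could credit a finish with preserving virus when it merely makes drops bead. Packing more infectious units into each square millimeter prolongs detectability, so equal drops are unequal inocula. We will calculate density as concentration × volume / photographed wetted area and plot log time to a common detection limit against log density. We will then rerun every finish at one shared density and at a tenth of it. A single curve will suggest that density explains the ranking, whereas gaps at matched density will suggest other material effects.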